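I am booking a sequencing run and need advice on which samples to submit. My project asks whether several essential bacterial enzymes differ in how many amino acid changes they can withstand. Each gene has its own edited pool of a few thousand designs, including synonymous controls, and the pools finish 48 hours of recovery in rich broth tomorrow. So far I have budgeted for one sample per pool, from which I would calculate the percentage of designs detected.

Please budget for a time course. Even after 48 hours, some nonfunctional variants may remain, and more will remain for some genes than others. Tomorrow's percentages could therefore be too high and in the wrong order, and no standard factor corrects them.

1. Submit tomorrow's sample, using its synonymous controls to measure editing coverage.
2. Grow each pool overnight and collect generation zero.
3. Maintain triplicate cultures at OD600 no higher than 0.5, seeding each passage with around 1,000 edited cells per design.
4. Harvest at generations 5, 10 and 15, counted by totalling log2(final OD/starting OD). Freeze live cells too, since this duration has limited support and you may need to resume.
5. With depth per design matched, follow the percentage of edits having fewer than about ten reads. Most importantly, use the same endpoint for every enzyme, and accept it only when that percentage has nearly stopped increasing in all pools.
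6. Report the percentage of designed substitutions still present and its decline from tomorrow's value. Flag survivors that are dwindling, as they may be either slow growers or still dropping out.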